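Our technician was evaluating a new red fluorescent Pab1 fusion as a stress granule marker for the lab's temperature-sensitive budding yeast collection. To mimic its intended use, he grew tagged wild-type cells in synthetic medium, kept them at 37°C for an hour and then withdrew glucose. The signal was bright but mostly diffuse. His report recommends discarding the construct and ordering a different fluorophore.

The marker may be fine, because prolonged warming can itself keep starvation granules from forming. He should compare cells kept at 25°C with cells given 10 minutes in prewarmed 37°C medium, starving both for 10 minutes beside fed controls. Those timings come from rich medium, so adding 20-, 30- and 60-minute holds will show what his medium allows.

If foci disappear only after heating, he should keep the construct and use a brief shift, or try an hour at 33°C. Extending starvation could let granules fade. Failure in unheated cells would justify questioning the fusion.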